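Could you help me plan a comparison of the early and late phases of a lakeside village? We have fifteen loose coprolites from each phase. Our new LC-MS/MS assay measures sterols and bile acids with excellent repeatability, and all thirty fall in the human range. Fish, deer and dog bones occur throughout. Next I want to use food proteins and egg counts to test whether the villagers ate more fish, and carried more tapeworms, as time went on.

Establish the producer of each piece before comparing phases. A precise instrument does not make the lipids more specific to people, and coprolites with human profiles can contain mostly dog DNA among their host reads. If dog droppings are commoner in one phase, their fish scraps and worms could create your whole trend. Evidence on this mismatch is too sparse to give a rate, so measure it in your own collection.

1. Sample about 0.25 g from the interior of all thirty, whatever they look like. Include extraction blanks, sediment from both phases and securely attributed coprolites.
2. Bead beat for 15 minutes and digest overnight with proteinase K at 35°C. Remove inhibitors by centrifuging in binding buffer at 4°C for 6–24 hours until clear, then purify on silica.
3. Prepare libraries and shotgun sequence about 2–4 million reads each.
4. Keep reads of at least 24 bases, remove duplicates and assign by lowest common ancestor against a broad database containing dog, human and livestock.
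5. Calculate D/(D+H), where D and H are the dog and human read counts, and report both counts. Judge the ratio against your controls, since no threshold has been validated.
6. Check each host's reads for short length and terminal C-to-T damage. Consider dog meat as food and later contamination, using gut microbiome composition as a further check.
7. Attribute pieces where lipids and authenticated DNA agree. Report dog-dominated pieces as conflicting and possibly canine. Label failures "human-like lipid profile, producer unconfirmed."
8. Compare the phases using confirmed human pieces, and state how many you excluded from each.

Keep the egg counts, because shallow sequencing can miss parasites that are plain under the microscope. Eggs in an unresolved piece still show that the parasite was present at the village.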